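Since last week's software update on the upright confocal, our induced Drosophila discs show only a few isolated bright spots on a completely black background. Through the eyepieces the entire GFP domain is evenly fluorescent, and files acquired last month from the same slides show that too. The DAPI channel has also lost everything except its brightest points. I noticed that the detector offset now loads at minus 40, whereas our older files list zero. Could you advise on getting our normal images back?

The offset is almost certainly the cause, so set it back to zero for each channel. A strongly negative offset pushes dim and moderate signal below the black level, leaving only the brightest points. That explains why both GFP and DAPI are affected while the slides look normal through the eyepieces.

To confirm, put on one of last month's slides and capture the same field at minus 40 and at zero, changing nothing else. Then switch on the range indicator and adjust the offset until an empty area reads just above zero, with only occasional pixels flagged as black. Set the gain so the brightest part of the disc stays just below saturation. If anyone raised the laser power or gain to compensate, bring those down first.

If zero doesn't fully restore the image, reset the display range and gamma, then compare the metadata with an old file, checking laser power, gain, detector mode, pinhole, emission windows and bit depth. Most systems can reload settings directly from an old image, but check that the values actually carried over. If matching settings still give a clipped picture, send an old and a new file to your facility manager or the manufacturer, as the update may have altered the detector calibration.

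Once it looks right, save the settings as a new preset and restart the software to see whether they hold. Ask for the default to be corrected too, since other users may be losing signal without noticing.

Plan to reacquire anything imaged since the update. Pixels clipped to zero during acquisition cannot be recovered by adjusting contrast, so those files are unsuitable for measuring intensity or describing the pattern. Keep the slides dark at 4 °C meanwhile, and for quantitative comparisons, reimage the controls in the same session.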